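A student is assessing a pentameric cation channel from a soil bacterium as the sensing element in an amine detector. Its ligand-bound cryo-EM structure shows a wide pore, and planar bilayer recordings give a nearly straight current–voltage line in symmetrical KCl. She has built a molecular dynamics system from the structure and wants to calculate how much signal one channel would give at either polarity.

**Most people would first pin the backbone to the deposited model and apply voltage. Why might that mislead her?**

Pinning keeps the pore open, but it also locks in any excess compactness of the extracellular domain. The side windows between subunits can be the main entrances for ions. If they are too tight, inward current can fall severalfold while outward current looks correct.

**What should she do instead?**

She should let the structure loosen first. After 5 ns with backbone restraints of 5 kcal/mol/Å², 20 ns of gradual release and 25 ns of free equilibration, she needs about four 1 µs runs with a free backbone and no voltage. Weak distance restraints, near 0.25 kcal/mol/Å², retain the ligand. Length matters most, since the rearrangement can take many hundreds of nanoseconds.

She follows domain RMSDs, pore water, and the radii of the pore, top opening and side windows. After these level off, she picks two or more frames with water-filled pores and typical windows, without knowing their currents. Collapsed pores are unusable.

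She then holds each backbone to its own frame at 5 kcal/mol/Å², treating the deposited model likewise as a control. At each of 0, ±100 and ±250 mV, she sets the field to voltage over box height and runs at least three 150 ns replicates, longer if few ions cross. Net charge moved divided by time gives the current.

**How should she judge the answer?**

She fits each polarity separately and checks both slopes and their ratio against the bilayer data. If asymmetry persists, she sorts ions by side or top route and looks for those that reach the vestibule but retreat through the pore. Losing the asymmetry in a transmembrane-only model implicates the deleted domains, although that model conducts too well. Relaxation has had little testing and may exaggerate outward current, so her control must show whether it helped.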